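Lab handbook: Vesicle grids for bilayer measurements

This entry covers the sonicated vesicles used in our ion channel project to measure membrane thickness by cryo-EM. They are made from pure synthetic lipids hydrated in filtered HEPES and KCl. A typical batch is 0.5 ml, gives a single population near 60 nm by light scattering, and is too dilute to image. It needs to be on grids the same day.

1. Confirm the vesicles' source. Those affinity-purified from cells need size exclusion, because accompanying proteins, protease and fragments probably degrade contrast. These batches contain only lipid and buffer, so that cleanup is unnecessary.
2. Concentrate directly in a 100 kDa filter, since there is no protein background to accumulate.
3. Apply 2.5 µl to a glow-discharged grid, whose hydrophilic surface helps the drop spread.
4. Blot and plunge into liquid ethane, trying blots of 2–5 seconds because ice thickness affects how clearly the bilayer appears.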